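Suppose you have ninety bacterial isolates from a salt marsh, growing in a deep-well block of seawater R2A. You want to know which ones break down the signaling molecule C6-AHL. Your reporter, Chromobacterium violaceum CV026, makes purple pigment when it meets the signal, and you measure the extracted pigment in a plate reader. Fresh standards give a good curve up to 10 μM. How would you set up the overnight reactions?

Most people would add AHL straight to the cultures, but seawater R2A alone can wipe out the reporter's response, making all ninety look like degraders. A plate reader cannot tell you why color is missing. So use that medium only for growth. Spin the block, remove all the liquid, and resuspend the pellets in phosphate-buffered saline with 10 μM C6-AHL. Shake overnight at 30°C, then give the supernatants to CV026. Carry wells of buffer and AHL without cells through the same incubation, and believe low readings only if those wells produce strong color.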